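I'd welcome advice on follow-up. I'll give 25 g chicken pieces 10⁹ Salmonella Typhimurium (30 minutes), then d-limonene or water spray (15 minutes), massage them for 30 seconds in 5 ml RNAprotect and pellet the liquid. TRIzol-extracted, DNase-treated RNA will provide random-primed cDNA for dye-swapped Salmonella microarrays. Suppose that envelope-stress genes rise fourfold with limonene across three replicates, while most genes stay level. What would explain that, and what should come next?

Limonene is a small hydrophobic molecule that partitions into bacterial membranes, disturbing lipid packing and increasing permeability. Salmonella senses such damage through systems including Psp, Cpx, Rcs and sigma E. Fifteen minutes is ample for their target transcripts to rise, and collection directly into RNAprotect limits further changes during handling.

The pellet will also contain some chicken material, so could host RNA produce this pattern? It would have to contribute signal selectively to envelope-stress probes, and more so after limonene. That is unlikely. A brief surface massage leaves the meat largely intact, while even partial recovery of 10⁹ bacteria should yield RNA on the rough scale of micrograms. Both groups share the meat background, and chicken sequences generally match Salmonella probes poorly. Host RNA would mainly weaken signals or add background, whereas you would have a reproducible rise in functionally related genes with most others level. The dye swaps also account for dye bias.

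The best explanation is that limonene induces an envelope-stress response in Salmonella on the meat. Next, confirm the responding genes, such as pspA, cpxP or degP, by RT-qPCR in independent samples, and measure membrane permeability and viable counts over a dose and time series. Then compare mutants in the implicated pathways, and their complemented strains, with wild type on chicken to learn whether the response helps the bacteria survive the spray.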